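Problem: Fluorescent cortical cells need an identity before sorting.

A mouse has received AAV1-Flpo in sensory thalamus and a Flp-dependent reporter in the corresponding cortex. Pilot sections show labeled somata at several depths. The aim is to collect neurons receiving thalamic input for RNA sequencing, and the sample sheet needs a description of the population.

AAV1 can also label corticothalamic cells retrogradely, so check direction before sorting. Compare the reporter cells' laminar distribution with separately labeled thalamic terminals and with cells filled by thalamic FluoroGold. Resemblance to FluoroGold's deep-layer pattern suggests retrograde uptake. A strong shift toward terminal-rich layer 4 supports transsynaptic spread.

A large return pathway alone doesn't decide the matter. In rats, external pallidal AAV1-Flpo (7 × 10^12 vg/mL) appears to activate a Flp-dependent striatal reporter mainly in recipient neurons, despite heavy striatopallidal input. Laboratories report mixed outcomes, so run these controls for each pathway.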